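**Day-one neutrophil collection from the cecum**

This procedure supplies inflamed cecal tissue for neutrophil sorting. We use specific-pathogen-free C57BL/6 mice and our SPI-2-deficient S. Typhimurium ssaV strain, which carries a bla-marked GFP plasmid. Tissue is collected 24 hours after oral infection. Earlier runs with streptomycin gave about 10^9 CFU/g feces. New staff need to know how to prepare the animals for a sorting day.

A SPI-2 mutant harvested at 24 hours is the concern: after streptomycin, it can colonize densely yet barely inflame, despite intact SPI-1.

1. Confirm existing ampicillin resistance, because residual drug could suppress the inoculum.
2. Replace streptomycin with one oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water. This can raise day-one lipocalin-2 roughly 100-fold.
3. Give 5 × 10^7 CFU orally 24 hours later, once the microbiota is disrupted.
4. Pilot first, since evidence covers few colonies. Require fecal lipocalin-2 well above 200 ng/g and inflamed cecal sections.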